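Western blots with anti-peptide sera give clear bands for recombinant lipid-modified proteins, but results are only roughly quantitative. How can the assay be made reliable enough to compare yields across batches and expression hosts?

Put a standard curve of the same purified protein on every blot, and read samples only within its linear range.

1. Prepare one reference batch, quantify it by amino acid analysis or A280, and freeze single-use aliquots.
2. Check that equal amounts of lipidated and unmodified protein give equal signals. A serum against an unmodified N-terminal peptide may barely detect the myristoylated form, even after SDS and with Gly2 outside the peptide. Test each serum on dilutions of protein made with and without N-myristoyltransferase, confirmed by intact mass. If the signals differ, use a distant epitope or C-terminal tag, or host differences in lipidation will look like differences in yield.
3. Extract whole cells in SDS, because clearing a mild lysate can discard membrane-bound product.
4. Run five or six twofold standards, starting around 50 ng, in empty-vector lysate from the matching host. Load samples at two or three dilutions.
5. Use one serum pool, ideally affinity purified, with fixed transfer conditions and fluorescent secondaries.
6. Check loading with a total protein stain, since housekeeping proteins differ between hosts. Report yield per litre and per gram of cells from three independent cultures.

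Include one control lysate on every blot. Variation below about 20% and spike recovery of 80 to 120% are reasonable targets.

For many batches, an ELISA is less work, while targeted mass spectrometry with labelled peptides resolves smaller differences. Measure the lipidated fraction separately by intact mass, since the most productive host may not make the most modified protein.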